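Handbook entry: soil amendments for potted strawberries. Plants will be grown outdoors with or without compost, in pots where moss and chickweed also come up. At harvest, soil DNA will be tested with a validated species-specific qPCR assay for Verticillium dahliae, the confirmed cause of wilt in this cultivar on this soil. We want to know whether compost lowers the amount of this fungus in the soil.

1. Confirm what is counted. A summed "plant pathogen" share can mislead when one taxon, possibly living on another plant, drives it. This assay measures one confirmed strawberry pathogen, so there is no sum to take apart or host to look up.
2. Run standards, blanks and inhibition controls, because compost can interfere with amplification.
3. Convert results to copies per gram of dry soil, so that pots are comparable.
4. Compare treatments on a log scale, with pots as replicates. Report the difference and its confidence interval directly as compost's effect on soil V. dahliae DNA.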